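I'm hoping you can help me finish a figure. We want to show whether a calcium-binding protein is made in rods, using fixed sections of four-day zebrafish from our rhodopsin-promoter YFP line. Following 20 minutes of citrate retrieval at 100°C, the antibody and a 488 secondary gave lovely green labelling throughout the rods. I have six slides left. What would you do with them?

I would restain in far-red, because that lovely green could be entirely YFP. Heat that extinguishes GFP can leave YFP shining.

Use two slides with an Alexa Fluor 647 secondary and two identical ones without primary. Claim rod expression only if the far-red labelling depends on the primary.

Not every lab sees YFP persist, so image the last two unstained, before and after retrieval, at your figure's exposure. Borrow a non-transgenic sibling section and treat it likewise. Unless your rods fade to its level, use green only to identify them.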